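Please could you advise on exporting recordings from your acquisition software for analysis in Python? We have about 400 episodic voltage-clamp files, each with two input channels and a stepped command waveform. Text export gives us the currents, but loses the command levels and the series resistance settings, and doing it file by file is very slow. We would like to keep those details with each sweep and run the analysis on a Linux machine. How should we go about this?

Skip text export and read the original files directly in Python. Assuming they are pCLAMP ABF files, use pyABF, which runs on Linux (pip install pyabf).

Loop over the folder, open each file with abf = pyabf.ABF(path), and call abf.setSweep(i, channel=c) for every sweep and channel. Then sweepX gives time, sweepY the recording and sweepC the command. Check one file against Clampfit, and keep any custom stimulus files alongside the recordings.

Series resistance and compensation settings may never have been saved, so inspect abf.headerText. If they're missing, enter them from your notes into a CSV keyed by filename, or estimate resistance from an uncompensated test pulse. Save everything to HDF5, with those values attached to each sweep.

For HEKA or other formats, try Neo or Myokit instead.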